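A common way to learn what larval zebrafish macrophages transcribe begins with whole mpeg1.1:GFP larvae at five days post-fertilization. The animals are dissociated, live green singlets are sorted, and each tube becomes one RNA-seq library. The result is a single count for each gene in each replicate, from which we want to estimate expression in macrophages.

Each library pools everything collected. Even at this age, that includes metaphocytes, neutrophils, dendritic-like cells and NK-like cells, which all transcribe *mpeg1.1*. If they supply RNA share f with expression C, and macrophage expression is M, we measure (1 − f)M + fC.

Recovering M requires a small f, which GFP and autofluorescence gates cannot deliver because these cells really make GFP. Identity therefore needs independent evidence. Require a second reporter, such as red *mfap4*, and test this unproven remedy by qPCR for each unwanted population. Without validation, label the libraries "mpeg1.1-positive cells."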